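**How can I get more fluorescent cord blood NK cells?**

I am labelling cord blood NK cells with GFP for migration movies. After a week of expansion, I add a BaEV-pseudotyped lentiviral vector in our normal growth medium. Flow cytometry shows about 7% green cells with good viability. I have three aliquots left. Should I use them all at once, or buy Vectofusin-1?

**Best answer**

First try thickening the medium to 3 centipoise (cP) with methylcellulose. Growth medium, at about 0.8 cP, is too thin for efficient transduction, and extra vector brings diminishing returns. With BaEV on primary NK cells, thickening can give roughly five to eight times as many positives without apparent toxicity. Vectofusin-1 helps less and adds nothing on top.

Make a 3% stock of roughly 56 kDa methylcellulose in basal medium. Time 0.1–0.8% dilutions in a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Plot log viscosity against concentration and read off the percentage giving 3 cP. Going thicker loses benefit.

Use that final percentage in 200 µL containing 100,000 cells, vector and 100 U/mL IL-2. Wash with warm medium after 24 hours. Read GFP around day nine, since carried-over protein inflates earlier readings.

The evidence is limited and your cell source may behave differently, so split one cord sample between plain and thickened wells. Compare viability and migration too before you start filming.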